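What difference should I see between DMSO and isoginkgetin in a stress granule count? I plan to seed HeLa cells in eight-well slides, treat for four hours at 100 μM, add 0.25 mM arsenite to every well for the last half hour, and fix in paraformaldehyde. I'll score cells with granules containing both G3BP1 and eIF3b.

Drug-versus-vehicle comparisons can miss an effect when conditions are too gentle to draw out the response. Similarly, two strains of dairy bacteria can barely digest themselves in cool buffer, yet differ clearly in warmer buffer. With splicing inhibitors, unstressed controls have no granules to speak of, so suppression goes unseen, while G3BP1 puncta like madrasin's can even suggest induction.

That blindness requires unstressed controls, and all your wells receive arsenite. Your controls will therefore have plenty of canonical granules, against which a loss is easy to see.

Go ahead as written, and compare the percentage of positive cells across independent experiments. Expect nearly all DMSO cells to score, against a few percent after isoginkgetin, and read that drop as suppressed stress granule assembly.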